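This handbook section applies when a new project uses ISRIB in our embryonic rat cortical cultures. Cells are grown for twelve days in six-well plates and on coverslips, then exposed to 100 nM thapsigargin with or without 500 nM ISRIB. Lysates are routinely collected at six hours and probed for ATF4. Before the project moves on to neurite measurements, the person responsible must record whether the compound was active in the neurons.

1. Do not reject ISRIB on ATF4 alone. These neurons can retain nearly all their ATF4 while translation partly recovers. Published findings are mixed, so confirm the pattern locally.
2. Include vehicle and thapsigargin plus 2 µM GSK2606414. PERK inhibition, unlike ISRIB, should strongly lower neuronal ATF4, showing that it can fall.
3. Treat HEK293 cells in parallel, because losing ATF4 there verifies the stock.
4. Measure neuronal translation, which is the deciding test. After five hours, apply 50 µM homopropargylglycine in methionine-free medium for 30 minutes and detect by click chemistry. Use cycloheximide to define background.
5. Co-stain ATF4 and MAP2 at about 6 and 24 hours. Score neuronal and other nuclei separately, because lysates include ISRIB-sensitive glia.
6. Probe CHOP and heme oxygenase 1 to check that downstream signaling persists.
7. Calculate (stressed − stressed with drug)/(stressed − vehicle) to put all readouts on one scale. Record ISRIB as active but selective if translational repression partly reverses while ATF4 barely changes.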